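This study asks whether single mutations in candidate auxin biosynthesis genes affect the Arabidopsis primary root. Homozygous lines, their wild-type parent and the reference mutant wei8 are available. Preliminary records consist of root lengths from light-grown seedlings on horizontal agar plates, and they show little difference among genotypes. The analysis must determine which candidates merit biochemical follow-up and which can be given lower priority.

No candidate will be excluded on the preliminary records, because those growth conditions can leave an auxin-deficient root looking normal. The primary analysis will use new seedlings held vertically through three days of darkness and four subsequent days of continuous light. This treatment can produce severe gravitropic and meristem defects in wei8 alone. Both controls will share every replicate plate with the candidates.

The outcomes will be root length, vertical growth index (downward base-to-tip distance divided by length), meristem size and the proportion of degenerated meristems. Genotypes will be compared within plates.

Controls will be assessed first. Negative results will be interpreted only if wild type descends with intact tips and wei8 is clearly abnormal. Otherwise, orientations and light schedules will be compared to find the best separation. Because support for the enhancement is largely pictorial and concerns one mutant, its magnitude will be estimated locally.

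Degeneration will not be taken as evidence of a second mutation. Positive lines will proceed to rescue or to auxin measurement under identical conditions, since transport and signaling defects can look similar.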